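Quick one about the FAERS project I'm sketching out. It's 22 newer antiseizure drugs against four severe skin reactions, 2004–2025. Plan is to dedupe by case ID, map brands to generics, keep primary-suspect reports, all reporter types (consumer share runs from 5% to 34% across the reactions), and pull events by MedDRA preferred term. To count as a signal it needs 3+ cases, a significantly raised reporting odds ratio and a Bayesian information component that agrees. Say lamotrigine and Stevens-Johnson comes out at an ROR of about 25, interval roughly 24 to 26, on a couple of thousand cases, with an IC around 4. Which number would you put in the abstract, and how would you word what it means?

If this result passed all three signal criteria and still misled, the fault would lie in how reports entered the database, because the ROR and IC use the same counts and share their biases. The figures themselves are coherent. About 2,000 cases gives an interval of roughly 4 to 5% either side, and an IC around 4 means roughly 16 times the expected count. That ratio is expected to sit below the ROR when a drug contributes a sizeable share of an event's reports.

The likeliest unseen influence is selective reporting. Lamotrigine carries a boxed warning for serious rash, so Stevens-Johnson syndrome is especially likely to be reported, attributed to it as primary suspect, or used by consumers as a label for milder rashes. This could move the magnitude well beyond the narrow interval. Creating the whole signal, however, would take a roughly 25-fold reporting preference, which is implausible for a well-established adverse reaction.

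Duplicates filed under different case IDs would also survive the planned cleaning. Yet even if half the lamotrigine cases were duplicates, with none elsewhere, the ROR would remain around 12. Neither problem threatens the signal, although both mean that the interval describes only sampling precision.

The abstract should give the ROR with its interval and case count, with the IC as support. Assuming the comparator is the rest of FAERS, suitable wording, with exact values substituted, is: "Lamotrigine showed a strong signal of disproportionate reporting for Stevens-Johnson syndrome (about 2,000 cases; ROR 25, 95% CI 24 to 26; IC about 4), consistent with its known association." This means that the odds of a report listing the syndrome were about 25 times as high when lamotrigine was the primary suspect as when another drug was. It does not estimate incidence or a 25-fold risk to patients.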